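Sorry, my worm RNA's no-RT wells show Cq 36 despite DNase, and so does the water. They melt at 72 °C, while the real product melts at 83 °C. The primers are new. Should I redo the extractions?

No, keep your extractions. This is almost certainly primer dimer. The water contains no worm RNA yet gives the same signal, and a melt 11 °C below your product points to something short made from the primers themselves. Genomic DNA or carried-over amplicon would normally melt near or above 83 °C.

What matters is whether the dimer appears in your real samples. If they come up by about Cq 30 and show only the 83 °C peak, carry on, and note the late dimer in your controls. It often forms only when there is no template to compete with it. If samples are in the 30s or show a 72 °C peak too, fix it first, because SYBR counts both products and will overestimate your weakest samples.

To do that, run one plate with primers at 100, 200 and 300 nM each and annealing from 60 to 64 °C, testing water and your weakest cDNA under each condition. Choose the one that removes the dimer without delaying the real product by more than about half a cycle. Use a hot-start mix and run the plate soon after setting it up. More cDNA also helps, provided undiluted RT reaction stays at or below a tenth of the volume.

As the primers are new, run a five-point dilution series under your final conditions, looking for 90 to 110% efficiency and a single peak across the range your samples cover. For confirmation, put a water well beside a sample on a 3% agarose gel. Dimer usually gives a fuzzy band around 40 to 60 bp.

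If it persists in your samples, order two new pairs with little complementarity at their 3′ ends, which is usually quicker than further tuning. Meanwhile, you can add a brief fluorescence read at about 78 °C to each cycle, where the dimer has melted but your product hasn't. That hides the dimer without stopping it competing, so recheck the efficiency.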